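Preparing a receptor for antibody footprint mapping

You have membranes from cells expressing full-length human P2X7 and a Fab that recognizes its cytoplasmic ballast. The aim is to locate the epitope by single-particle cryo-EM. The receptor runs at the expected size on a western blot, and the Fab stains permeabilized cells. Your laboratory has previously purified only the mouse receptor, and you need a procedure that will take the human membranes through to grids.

Likely problem: A rodent extraction in 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS) supplies too little sterol for human P2X7. The extracellular and transmembrane domains still reconstruct, but the cytoplasmic cap, C-cys anchor and ballast become weak or invisible. You could obtain a convincing map that lacks your epitope.

Remedy: Raise CHS to about 17 mM during extraction. Step 2 matters most.

1. Homogenize the membranes in 50 mM Tris at pH 8.0, 150 mM NaCl and 15% glycerol.
2. Bring the suspension to 40 mM DDM and 17 mM CHS. A final volume of 50 mL takes 1.02 g DDM and 517 mg CHS Tris salt. Make the stock yourself and sonicate it until dissolved, because 5:1 and 10:1 premixes fall well short of this roughly 2:1 weight ratio.
3. Mix for 90 minutes, then centrifuge for one hour at 186,000 × g, keeping both at 4 °C. These are conventional settings.
4. Affinity-purify the supernatant in Tris-buffered saline containing 5% glycerol, 1 mM DDM and 0.2 mM CHS.
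5. Run size exclusion in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM, then add Fab and freeze grids.
6. Classify an early dataset in 3D. Look for classes that agree elsewhere but differ in whether they have cytoplasmic density, and record the fraction of complete particles.

If many particles lack the ballast although a gel shows intact receptor, revisit the extraction CHS before blaming the Fab or a naturally mobile tail.

Limits: The 17 mM figure rests on qualitative observations, and neither the minimum nor the optimum is known. Judge any adjustment by how it changes your fraction of complete particles.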